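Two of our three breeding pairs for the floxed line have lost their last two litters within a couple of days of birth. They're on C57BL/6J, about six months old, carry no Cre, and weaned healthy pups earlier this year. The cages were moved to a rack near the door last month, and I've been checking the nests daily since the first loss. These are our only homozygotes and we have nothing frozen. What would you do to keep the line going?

I'd move the cages somewhere quiet, stop opening the nests, and set up backup matings this week. Door traffic is the likeliest trigger, and daily checks may be keeping the losses going. Earlier healthy litters make the floxed allele an unlikely cause, but at six months the females have few good litters left.

Choose a rack away from the door and provide a shelter, 8 to 10 g of nesting material and breeder diet. Change cages a few days before birth, then leave them closed for the first week, with a card to tell the care staff. Do welfare checks through the cage wall, and keep the successful pair together.

For insurance, give each male from the failing pairs two C57BL/6J females aged 8 to 10 weeks in his own cage, ideally once his current mate is pregnant. Don't return him to a cage with newborns. Males stay fertile much longer, all the pups will be heterozygous, and intercrossing them gives a quarter homozygotes in about four months. Book sperm freezing now too, ideally from two males, scheduling it after they have sired litters because collection is usually terminal.

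Also arrange foster mothers, such as CD-1 females due a day or two before yours. Given the repeated losses, I'd foster the next litters from those two dams on the day of birth. Rub the pups in the foster bedding and keep the total litter size similar. Coat color will identify yours.

Have the vet examine the dams and any fresh dead pups. Empty stomachs suggest failed nursing, from stress or age, while sick adults or losses in other lines call for health screening and a check of lighting and vibration. If the young females aren't pregnant within a month, ask for IVF while you still have the males, and keep every homozygote until the next generation is weaned.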